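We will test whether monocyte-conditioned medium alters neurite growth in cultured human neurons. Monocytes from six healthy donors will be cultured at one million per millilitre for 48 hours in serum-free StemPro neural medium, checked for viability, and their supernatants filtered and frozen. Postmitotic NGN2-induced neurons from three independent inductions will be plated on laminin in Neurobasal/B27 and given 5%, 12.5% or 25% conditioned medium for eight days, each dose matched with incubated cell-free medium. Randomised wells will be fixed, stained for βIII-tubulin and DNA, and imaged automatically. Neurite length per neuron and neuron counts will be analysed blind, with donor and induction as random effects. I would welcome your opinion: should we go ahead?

Whatever the monocytes release has to survive collection and reach the neurons, so I started with the conditioning step. Two days without serum can stress monocytes, and dying cells would add their contents to the supernatant. Your viability check addresses that. Neural medium may also shape what they secrete, but this defines the conditions your result applies to, and it avoids carrying serum onto the neurons.

Filtering and freezing could remove some dilute protein or larger vesicles and inactivate labile factors. However, the protein in supplemented neural medium should limit adsorption, and many cytokines tolerate a single thaw. Such losses would mostly weaken an effect, so a null result would apply to the medium as prepared, which is what you set out to test.

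At dosing, StemPro dilutes the Neurobasal/B27 and brings its own supplements, any of which could alter outgrowth. Matching each dose with incubated cell-free medium covers both this and spontaneous breakdown at 37°C. That control does not reproduce nutrient consumption or lactate release, but these are largely non-dividing cells at an ordinary density, and at least three quarters of the final medium is fresh. Starvation is therefore an unlikely explanation.

At the readout, growth factors could distort length per neuron by expanding progenitors, but your cells are postmitotic. Selective death or detachment could also shift the average by leaving an unrepresentative set of survivors, and your neuron counts should expose any substantial loss. Neurites may overlap by eight days, but total βIII-tubulin-positive length divided by neuron number does not require assigning each process to its cell body.

I would go ahead as planned. I am fairly confident that the remaining risks are small and that this design can show whether monocyte-conditioned medium alters neurite growth under these conditions.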